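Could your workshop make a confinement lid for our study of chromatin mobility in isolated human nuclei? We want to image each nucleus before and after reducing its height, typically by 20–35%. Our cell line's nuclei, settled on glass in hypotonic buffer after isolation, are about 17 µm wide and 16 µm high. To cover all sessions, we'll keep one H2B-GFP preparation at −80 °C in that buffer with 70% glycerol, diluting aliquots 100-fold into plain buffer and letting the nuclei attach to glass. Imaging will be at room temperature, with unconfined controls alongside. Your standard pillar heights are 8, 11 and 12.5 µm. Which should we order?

Starting from 16 µm, the 12.5 µm pillars would give about 22% compression, the 11 µm pillars 31%, and the 8 µm pillars 50%. That would favour 11 µm, provided the nuclei under the lid really are 16 µm high. But you measured them after isolation, and the ones you will confine will have been through 70% glycerol, storage at −80 °C and an abrupt dilution.

The dilution leaves only 0.7% glycerol, so its effect on viscosity during imaging should be small. My concern is whether the nuclei return to their original shape. Nuclei in hypotonic buffer are swollen, and concentrated glycerol can draw out water and compact them. They may swell back fully, but changes to chromatin or the envelope during storage could leave them smaller, or make them spread flatter on glass. Returning to the same buffer doesn't guarantee the same height.

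A fixed gap is very sensitive to that. If they came back at 12 µm, the 11 µm lid would compress them by only 8%, and the 12.5 µm lid would miss them entirely. You might then see unchanged chromatin mobility simply because you had barely squeezed them. Your unconfined controls and before-and-after imaging share the storage history, which makes the mobility comparison fair, but neither can rescue a lid of the wrong height.

The missing measurement needs no lid. Take an aliquot through the actual storage, dilution and attachment procedure, let it settle for as long as you would in a session, and measure a few dozen nuclei from axially calibrated H2B-GFP z-stacks. For 20–35% compression, 8 µm pillars suit heights of about 10–12.3 µm, 11 µm pillars suit 13.8–16.9 µm, and 12.5 µm pillars suit 15.6–19.2 µm.

Please hold the order until you have that median height, then choose the pillar whose range contains it, taking 11 µm if they are still around 16 µm. If it falls outside all three ranges, we should discuss a custom pillar at roughly 72% of the measured height.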